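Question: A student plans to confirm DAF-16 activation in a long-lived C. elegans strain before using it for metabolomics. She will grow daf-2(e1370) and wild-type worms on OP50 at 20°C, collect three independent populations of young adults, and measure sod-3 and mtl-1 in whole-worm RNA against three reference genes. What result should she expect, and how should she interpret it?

Model answer: Two downstream genes are being used to represent a regulator. Such proxies mislead when the activity can occur without triggering them. That happens in daf-10 sensory mutants, whose longevity largely requires daf-16 although young adults induce neither gene. Their signature is mainly a fall in repressed targets, so they call for measurements in both directions and genetic tests of specificity.

For that false negative to arise, however, the strain must be one in which active DAF-16 leaves these reporters unchanged. Hers is a daf-2 mutant. Reduced insulin-like signalling lets DAF-16 accumulate in nuclei, and induction of sod-3 and mtl-1 is a well-established result.

She should expect both transcripts to be clearly above wild type. She can run the assay as planned, calculate log2 fold changes as −ΔΔCt, and take a reproducible rise as the confirmation she wants.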